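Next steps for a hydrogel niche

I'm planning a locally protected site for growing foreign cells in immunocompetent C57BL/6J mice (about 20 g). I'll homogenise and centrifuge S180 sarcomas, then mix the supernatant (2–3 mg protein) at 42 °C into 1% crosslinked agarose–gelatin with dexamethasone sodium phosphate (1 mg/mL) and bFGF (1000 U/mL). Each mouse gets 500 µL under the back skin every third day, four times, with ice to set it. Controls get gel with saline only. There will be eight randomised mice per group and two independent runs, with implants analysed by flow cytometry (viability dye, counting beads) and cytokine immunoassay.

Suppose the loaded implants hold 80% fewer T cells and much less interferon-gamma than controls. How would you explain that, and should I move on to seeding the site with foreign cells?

I'll follow a dexamethasone phosphate molecule. It tolerates 42 °C, and the ice sets a mesh around it, but it is small and water-soluble, and nothing in a 1% gel holds it. It diffuses a few millimetres over hours, loses its phosphate and circulates as active steroid. Each injection carries 0.5 mg, or 25 mg/kg, whereas roughly 1 mg/kg is already immunosuppressive. Even a tenth escaping would matter, and I expect most to escape.

Now I picture a T cell in a distant lymph node. Within hours its cytokine transcription falls and it may enter apoptosis, while its replacements die in the thymus. Three days later, before the population recovers, another dose arrives. After four rounds, few functional T cells remain to enter any implant.

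Could leaking tumour proteins also suppress the whole mouse? Possibly, but the extract is mostly ordinary cellular protein with traces of suppressive cytokines, so I doubt it rivals that much steroid.

I would therefore read the 80% drop and low interferon-gamma as systemic dexamethasone immunosuppression, and I wouldn't seed yet. I'd first compare saline, steroid alone, extract plus bFGF, and the full mixture, giving each mouse a distant plain gel and measuring thymus weight, spleen weight and blood lymphocytes. I expect shrunken organs and depleted distant gels in both steroid groups. I'd move on once a formulation with no steroid, or a much smaller slow-release dose, protects its own site while distant responses stay intact.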